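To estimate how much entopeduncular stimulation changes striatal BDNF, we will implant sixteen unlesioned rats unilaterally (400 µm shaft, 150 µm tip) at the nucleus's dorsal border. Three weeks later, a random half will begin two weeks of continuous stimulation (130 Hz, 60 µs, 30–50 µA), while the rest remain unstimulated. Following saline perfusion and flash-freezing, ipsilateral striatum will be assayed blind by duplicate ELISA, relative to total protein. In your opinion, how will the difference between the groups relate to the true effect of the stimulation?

Your ELISA responds to extractable BDNF protein in the striatum, much of it delivered by cortical and nigral axons, so it helps to ask what else could change that pool. Implant injury could, since a 400 µm shaft causes gliosis and may cut some fibres. But both groups carry the same implant for the same five weeks. If stimulation did nothing, both would show the same injury-related shift and the expected difference would be zero. To mislead you, the injury would have to greatly alter the response to stimulation, which is unlikely after three weeks of recovery and with most of the striatum well away from the track.

Damage from the current itself would not cancel in that way. However, 50 µA for 60 µs is only 3 nC per phase. Treating the tip as a flat 150 µm disc gives roughly 17 µC/cm², and less if its sides are exposed. With charge-balanced pulses and a suitable electrode metal, that is unlikely to cause appreciable injury.

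Blood could also contribute signal, because rat platelets contain BDNF, but saline perfusion removes most of it and the residue should be similar in both groups.

I would expect the group difference to be a fair estimate of the true effect of stimulating at that site on ipsilateral striatal BDNF content, within the sampling error of eight rats per group. Implantation may shift the baseline in both groups, but it should neither manufacture nor appreciably hide a difference between them.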